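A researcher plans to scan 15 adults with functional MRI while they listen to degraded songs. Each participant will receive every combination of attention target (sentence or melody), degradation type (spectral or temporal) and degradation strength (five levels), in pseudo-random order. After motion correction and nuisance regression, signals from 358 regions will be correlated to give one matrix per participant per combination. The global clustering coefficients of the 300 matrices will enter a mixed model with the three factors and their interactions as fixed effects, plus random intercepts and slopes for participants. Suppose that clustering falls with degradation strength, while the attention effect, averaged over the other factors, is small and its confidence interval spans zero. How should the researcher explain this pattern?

Two attention targets, two degradation types and five strengths give 20 conditions, and 15 participants give 300 matrices. Each participant contributes ten matrices to each attention target and four to each strength.

One possible explanation for an uncertain attention effect is that the predictors overlap, letting strength absorb variance that belongs to attention. Doubling a standard error this way would require a correlation of about 0.87 between two predictors. Here everyone receives every combination, so the factors are uncorrelated by construction, and losing a few matrices would barely alter that. Coding can correlate interaction columns with main-effect columns, but does not change the attention contrast averaged over the other factors. Its precision depends on measurement noise and on how consistently the 15 participants respond. The 95% interval should extend roughly 0.55 standard deviations of the individual attention differences on either side, enough to constrain a large effect while leaving a modest one possible.

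A second consideration is dilution. Each matrix contains about 64,000 distinct connections, reduced to one number. If attention altered the connections of ten auditory regions, only about 5% would be involved, and opposing changes could cancel. Attention effects could likewise reverse between degradation types, since speech relies more on temporal detail and melody more on spectral detail. The fitted interactions already test that possibility. These points limit the scope of the conclusion without invalidating the average.

The researcher should report that global clustering decreases as the songs become more degraded, with no clear average difference between attending to sentences and attending to melodies. The interval shows how large an attention effect remains compatible with the data, and the interactions show whether it varies by condition. The pattern is not an artefact of correlated predictors, and it leaves regional effects of attention open.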